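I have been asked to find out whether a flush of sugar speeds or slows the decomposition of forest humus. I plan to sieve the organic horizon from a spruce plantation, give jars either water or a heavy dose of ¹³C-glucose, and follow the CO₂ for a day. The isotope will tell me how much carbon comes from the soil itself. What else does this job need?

My plan treats native CO₂ as decomposition, and that could give me the wrong sign. In this soil, a heavy pulse cuts first-day native respiration by roughly 10–30% while gross nitrogen mineralisation climbs three- to tenfold. My leading explanation is that microbes mine humus for nitrogen, with recycling of their own nitrogen as runner-up. The missing CO₂ could reflect glucose displacing either humus or cell reserves as fuel.

So I need parallel ¹⁵N pool dilution. I will run water, a realistic dose and the heavy dose in triplicate, with equal moisture and ¹⁵NH₄Cl in every jar. At 0, 4 and 24 hours I will extract separate jars with 1 M KCl and measure ammonium-N per soil mass (M) and its ¹⁵N atom% excess (E), confirming that ammonium stays measurable. Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If the fluxes oppose each other, I will report each as amended minus control. I will call decomposition neither slower nor faster until I have measured microbial biomass nitrogen and protein breakdown.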